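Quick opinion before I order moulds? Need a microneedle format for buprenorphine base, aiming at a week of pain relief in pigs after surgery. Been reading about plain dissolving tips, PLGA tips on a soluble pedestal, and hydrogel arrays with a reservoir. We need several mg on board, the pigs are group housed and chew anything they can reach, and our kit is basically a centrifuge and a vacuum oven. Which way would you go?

I'd go with PLGA tips on a soluble pedestal. My ranking is:

1. PLGA tips leave nothing to chew once the backing comes off, ideally during anaesthesia, and can be cast with your kit. Start with low molecular weight 50:50 PLGA.
2. Dissolving tips are the fallback if loading disappoints. They hold more, and the poorly soluble base may form its own depot, though duration is harder to tune and tips that are mostly drug may need days under a chew-proof cover to detach.
3. Hydrogel arrays hold the most but must stay on, which pen mates won't allow.

Order reusable PDMS moulds with needles around 800 µm, and budget for several arrays at roughly 0.5 to 1 mg each. Check solvent swelling on one mould first, then loading, burst and residual solvent. Time tip separation in live pigs, since it can be much faster in soaked, excised skin. Keep conventional analgesia until you've confirmed onset and duration.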